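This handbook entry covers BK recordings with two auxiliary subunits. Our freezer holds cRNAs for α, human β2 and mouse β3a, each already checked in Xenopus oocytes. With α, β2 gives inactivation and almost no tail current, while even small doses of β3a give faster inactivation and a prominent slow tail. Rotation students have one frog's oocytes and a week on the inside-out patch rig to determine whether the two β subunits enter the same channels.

1. Keep β2:α near 1:1 and inject β2:β3a at 1:4, 1:8, 1:12 and 1:24. An equimolar mix looks like β2 alone, despite β3a's potency and speed, and reveals little about assembly.
2. Use cRNAs prepared in parallel and one oocyte batch, so that a single correction applies.
3. Convert injected amounts Q2 and Q3 into the effective β2 fraction, p = sQ2/(sQ2 + Q3). Expect the advantage s to be roughly four or more. Uncorrected ratios can prevent fits from converging.
4. Pulse patches with 0.05 mg/ml trypsin in zero calcium, testing at +160 then −160 mV in 10 µM calcium. Intermediate tails alone cannot distinguish mixed from separate channels.
5. Normalize steady current to its fully digested value, giving f. Fit single-β controls with [1 − exp(−t/τ)]^n to confirm distinct rates and n near four.
6. Set a = exp(−t/τ2) and b = exp(−t/τ3). Fit [1 − pa − (1 − p)b]^4 for mixing and p(1 − a)^4 + (1 − p)(1 − b)^4 for segregation. Free only s and share it across ratios, because separate factors could hide a wrong model.
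7. Inspect residuals at every ratio. A better mixing fit supports coassembly without proving independence.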